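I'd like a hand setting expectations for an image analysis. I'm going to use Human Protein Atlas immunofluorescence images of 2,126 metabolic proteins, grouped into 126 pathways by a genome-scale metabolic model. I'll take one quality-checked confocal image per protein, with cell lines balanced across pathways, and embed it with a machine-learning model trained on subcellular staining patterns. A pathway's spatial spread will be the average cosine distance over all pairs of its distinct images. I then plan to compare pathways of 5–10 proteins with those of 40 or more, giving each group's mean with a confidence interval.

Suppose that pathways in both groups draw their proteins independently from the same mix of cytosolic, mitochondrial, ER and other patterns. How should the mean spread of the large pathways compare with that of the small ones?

I'll start with what this number responds to. The embedding turns the appearance of the staining into a vector, and cosine distance measures how different two images look. A pathway's spread is therefore the typical dissimilarity between two of its members.

Could having more members raise that by itself? A large pathway is more likely to include a rare pattern, so its maximum distance and its number of compartments would tend to grow. But I am averaging, and the extra pairs enter the denominator too. Under the stated assumption, every pair consists of two independent draws from the same mix, so each has the same expected distance, whether there are 10 pairs from five proteins or 780 from forty. Pairs that share an image are correlated, which affects the variance but leaves the expectation alone. Including each image's zero distance to itself would lower a five-protein score by 20% and a forty-protein score by 2.5%, but using distinct images removes that bias.

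What else could create or hide a difference? The embedding may respond to cell shape and imaging conditions as well as location. To separate the groups, those features would have to be more varied within one size class, and balancing cell lines removes the most obvious route. What remains should mostly add a similar background distance to both.

With no biological link between size and spatial diversity, which is the case supposed here, I expect the two groups to have the same mean spread, apart from sampling error. Small pathways will scatter more widely around that value and, for similar numbers of pathways, give a wider confidence interval. I would calculate the intervals with pathways as the units and use the metric as planned. A clear excess in the real large pathways would suggest that they draw on a different mix of patterns.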